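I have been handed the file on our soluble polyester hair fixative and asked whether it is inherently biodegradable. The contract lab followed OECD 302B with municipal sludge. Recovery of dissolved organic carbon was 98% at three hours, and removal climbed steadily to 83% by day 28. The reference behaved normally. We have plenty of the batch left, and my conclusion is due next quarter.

What I actually know is that carbon left the liquid. The 98% clears only the intact polymer of rapid sorption. Fragments could be settling onto sludge or glass as they form, which would give the same steady curve.

For now I'll write: "DOC removal was 83% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

I need oxygen uptake and dissolved carbon from the same bottles. I'll order replicate sealed respirometers with CO₂ traps, 120 mg/L washed sludge and 40 mg/L test carbon, plus blanks, reference controls and toxicity controls. They need ample headspace oxygen and 28 dark days at a constant 22 °C. My result will be 100 × (test uptake − blank uptake)/theoretical oxygen demand.

Biomass growth would explain a gap of 10–20 points. If it is much wider and oxygen stays below 60%, I'll go with oxygen and examine monomers and residues. Evidence on this effect is too sparse for me to guess a correction, and I must mention that the modified test is unstandardized.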